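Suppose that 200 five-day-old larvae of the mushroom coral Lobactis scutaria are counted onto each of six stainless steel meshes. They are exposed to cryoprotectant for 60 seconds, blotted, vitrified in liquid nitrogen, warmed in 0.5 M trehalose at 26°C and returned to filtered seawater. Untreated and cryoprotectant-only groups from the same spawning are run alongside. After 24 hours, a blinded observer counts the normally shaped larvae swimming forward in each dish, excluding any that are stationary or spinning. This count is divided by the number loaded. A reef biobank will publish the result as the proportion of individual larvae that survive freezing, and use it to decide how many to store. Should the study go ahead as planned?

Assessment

Dividing swimmers by larvae loaded gives individual survival only if each swimmer stands for one original larva. Several things happen to your frozen group that could affect either number.

Some larvae may stick to the mesh or be lost in blotting. That lowers the result, but a biobank would lose them too, so they belong in a figure used to decide how many to store. Cryoprotectant toxicity is covered by your cryoprotectant-only group. Excluding stationary or spinning larvae may miss a few that later recover, but the error is conservative, and the untreated group shows how often healthy larvae fail that test.

Physical breakage works in the other direction. Only the vitrified larvae undergo rapid cooling and warming against steel, where cracking glass and patches of injured cells can split a soft body. Coral larvae are ciliated all over, need no food to keep swimming and have considerable powers of repair. A piece can seal and round up within a day, and may then swim forward looking like a small, normal larva. Your shape and movement criteria would remove ragged debris but could admit such pieces, and blinding would not help.

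Suppose that, of 200 larvae, 80 survive intact and 30 break into two swimming pieces each. You would count 140 and publish 70 percent, although only 55 percent left anything alive and 40 percent survived whole. The total stays below 200, so nothing looks wrong, and neither unfrozen control would expose it. The bank would then store too few, particularly if fragments settle poorly.

I would change the scoring before going ahead. I cannot say how often your larvae will fragment, but the risk is credible and your present count cannot detect it. Immediately after warming, put a random sample from each mesh into individual wells, recording pieces and damaged larvae, and follow them to 24 hours. Also measure the swimmers in every dish against the cryoprotectant-only larvae, so that the published proportion includes only full-sized survivors.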